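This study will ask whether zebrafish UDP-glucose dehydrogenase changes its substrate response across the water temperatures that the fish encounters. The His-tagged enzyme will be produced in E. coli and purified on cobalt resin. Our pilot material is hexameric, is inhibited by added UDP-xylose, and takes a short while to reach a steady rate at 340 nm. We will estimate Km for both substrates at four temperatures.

Before fitting, we will test for bound nucleotide by boiling concentrated protein, centrifuging and scanning the supernatant at 262 nm. The human enzyme retains UDP-4-keto-xylose from E. coli despite dialysis, producing a lag and inflated Km values. Evidence for other allosteric homologs is preliminary, so occupancy needs confirming. If nucleotide is present and an aliquot tolerates pH 9.2, we will wash the column-bound enzyme with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. Only batches subsequently verified as nucleotide-free will enter the temperature comparison.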